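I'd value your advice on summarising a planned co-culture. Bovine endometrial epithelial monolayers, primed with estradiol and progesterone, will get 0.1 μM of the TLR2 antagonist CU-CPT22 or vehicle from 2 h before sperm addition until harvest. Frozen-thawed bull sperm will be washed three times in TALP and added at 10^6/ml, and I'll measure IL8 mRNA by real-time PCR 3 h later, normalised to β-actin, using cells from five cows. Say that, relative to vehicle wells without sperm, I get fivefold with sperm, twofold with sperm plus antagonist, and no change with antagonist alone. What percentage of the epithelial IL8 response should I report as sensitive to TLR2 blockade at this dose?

Antagonist alone leaves the baseline at 1, so sperm add 4 units without it and 1 unit with it. The sperm are exposed to the drug too, so could they simply be too sluggish to stimulate the cells? That would take substantial impairment within three hours, which is unlikely at just 0.1 μM, and sperm settle onto a monolayer even when swimming poorly. I wouldn't change the interpretation for that.

The calculation is therefore (4 − 1)/4. Work it out for each cow using linear fold changes, then give the mean and confidence interval across the five. On your figures, report that about 75% of the sperm-induced IL8 mRNA increase was sensitive to 0.1 μM CU-CPT22.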